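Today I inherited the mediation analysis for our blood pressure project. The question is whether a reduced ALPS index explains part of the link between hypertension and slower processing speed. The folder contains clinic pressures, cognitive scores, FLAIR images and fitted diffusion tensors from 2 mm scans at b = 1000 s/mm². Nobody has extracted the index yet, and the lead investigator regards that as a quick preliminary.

My mediator has to mean what we say it means. Any left–right axons threading through the projection or association tracts will boost Dxx and make ALPS read high, and neither a convincing colour nor a normal FA rules them out. If hypertension damages those axons, the index could fall along with processing speed, giving me an indirect effect that arises from white matter injury.

So before modelling, I will make a second colour FA map with holes wherever the middle eigenvalue is more than 1.8 times the smallest. The number is only empirical, so I will first see whether the holes match known crossings on a few scans. Working from coded images at the ventricle bodies, I will fit a 2 × 2 voxel box into each blue and green band, missing every hole and FLAIR lesion.

A colleague can place boxes independently on the intact map, and we will report the mediation both ways. A smaller indirect effect after screening would suggest an architectural contribution, though screening can remove perivascular signal too. Neither result would establish a glymphatic mechanism.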